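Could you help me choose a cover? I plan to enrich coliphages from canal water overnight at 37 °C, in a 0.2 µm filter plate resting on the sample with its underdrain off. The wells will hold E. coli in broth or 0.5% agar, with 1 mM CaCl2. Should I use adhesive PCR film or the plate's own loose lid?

Most people would worry about suffocating the host, but yours is E. coli, which grows with or without oxygen.

I would think more about having tiny volumes open at both ends. Liquid held that way can evaporate from the top or drain through the bottom, and touching a pool doesn't guarantee a refill. Your canal water won't reliably top up lidded wells, which shrink, probably by one or both routes. Expect lower titres from broth and possibly nothing from agar, so that a good sample looks barren.

Use the film. The evidence comes from just one phage-host pair, but under conditions like yours. Phages cross into sealed wells without any evaporation to draw them up, and they multiply there despite the restricted air. Press the film firmly onto every rim, leaving no vents and keeping pressure off the membranes. Rest the plate on the water inside a lidded tray, and wrap the tray's joint with Parafilm. In the morning, compare the volumes with what you loaded, and if they have dropped, fix the seal and repeat before believing a negative.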